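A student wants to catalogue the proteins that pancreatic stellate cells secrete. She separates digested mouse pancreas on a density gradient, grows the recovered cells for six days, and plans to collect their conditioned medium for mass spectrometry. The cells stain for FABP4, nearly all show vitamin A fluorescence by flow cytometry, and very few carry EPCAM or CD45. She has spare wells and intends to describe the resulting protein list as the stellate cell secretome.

**Question 1. Do her checks establish which cells are secreting the proteins?**

They do not. The pancreas is covered by mesothelial cells, which can travel with stellate cells through the gradient. They also express Fabp4, many appear to pass the retinoid gate, and EPCAM and CD45 staining does not reveal them. A culture like hers could be about one-third mesothelial, with both populations releasing proteins into the same medium. Adding Pdpn or Pdgfra would not help, because both populations express those too.

**Question 2. What should she measure before collecting medium?**

She should test the spare wells on day six, since proportions can shift in culture. The essential step is to stain together for GPM6A, a mesothelial marker, and SCA1, a marker of the stellate-type fibroblasts, and divide each count by the total number of nucleated cells. She should support this with qPCR for Msln and Upk1b, which report mesothelium, and Dpt and Ly6a, which report fibroblasts. The one-third estimate rests on little evidence, so her own counts should drive the decision.

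**Question 3. If mesothelium is appreciable, how can she obtain a suitable culture?**

She should sort cells that are retinoid-positive, F4/80-negative and SCA1-positive. Selection on SCA1 is what leaves the mesothelium behind. Excluding CD31 and CD45 is also sensible, because endothelium and some leukocytes carry SCA1. She should not select on LY6C or DPP4, which would recover only some of the fibroblasts.

Before conditioning medium, she should repeat the stain and qPCR, looking for a steep drop in Msln and Upk1b with Dpt preserved. At least 90% SCA1-positive and under 5% GPM6A-positive is a reasonable, though unvalidated, target. Finally, she should compare Acta2 between sorted and unsorted wells, because sorting may activate the cells and so alter what they secrete.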